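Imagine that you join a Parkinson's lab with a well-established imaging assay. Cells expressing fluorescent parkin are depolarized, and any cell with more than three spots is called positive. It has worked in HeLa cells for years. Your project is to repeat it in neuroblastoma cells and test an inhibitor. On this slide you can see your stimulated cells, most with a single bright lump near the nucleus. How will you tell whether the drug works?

Try the lab's rule on this cell. It has obviously responded, yet it scores negative. You might switch to the average number of spots, and your controls could separate nicely, because zero becomes one. But now let the drug make that lump smaller and fainter. The count is still one.

So measure the things that are free to change. Outline the puncta, making sure that your software accepts big ones, and add up their areas within each cell. Then divide their mean fluorescence by the mean in the rest of that cell's cytoplasm, which helps correct for expression level. A cell without puncta has zero area and no ratio, so tell your reader how common those cells are.

Commit to these readouts from the controls, before seeing any drug p-values. Recheck the timing, then run several doses, with and without depolarization, on independent plates. Watch cell number and the mitochondria themselves, since altered clustering also changes area.

The evidence behind this advice is narrow, so check that a weaker stimulus gives intermediate values in your own cells.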